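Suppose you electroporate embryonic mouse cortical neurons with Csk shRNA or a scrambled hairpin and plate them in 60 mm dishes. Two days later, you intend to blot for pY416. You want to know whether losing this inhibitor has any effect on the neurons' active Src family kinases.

Let S be active kinase attached to surface proteins, and U the remainder. A lysate blot reports S + U, which Csk knockdown barely changes. What rises is S/(S + U), so you must also measure S.

Biotinylate intact neurons, quench, and lyse without SDS to preserve attachments. Save some input and capture the rest on streptavidin. Blot both for pY416 on one membrane. With matched labeling, capture and loaded proportions, pull-down divided by input is proportional to S/(S + U). Compare that ratio between hairpins, and report both signals too, since parallel increases cancel.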